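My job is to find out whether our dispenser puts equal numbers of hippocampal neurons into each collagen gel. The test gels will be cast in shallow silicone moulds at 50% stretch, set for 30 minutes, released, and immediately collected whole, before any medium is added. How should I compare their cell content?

These cells will be compressed inside an already solid matrix, which probably hands the force on to them. In culture that would matter, since such neurons can look fine at two hours and be mostly dead three days later.

Could it change my count? Cells or their contents would have to disappear before sampling. I'm taking the entire gel straight away, with nothing washed off, and a doomed neuron contains as much DNA as a healthy one.

Release at about five minutes, while the collagen is partly liquid, is for gels whose neurons must go on living. These can keep their schedule. I'll digest each with proteinase K, measure total DNA with a fluorescent dye against cell standards and a collagen blank, and report the variation between gels.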